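A microbiologist would naturally assume that rinsing a seedling root removes only stray bacteria. From my reading, it also tears away much of the thick biofilm built by clumping Bacillus strains. Counts from washed roots then underrate some of the best colonizers.

Crab physiologists meet something similar. One molting hormone is stored in small regions of an organ that becomes very fragile around the molt. If those regions stay behind at dissection, the hormone seems to have been released. In both cases, a handling loss gets mistaken for biology.

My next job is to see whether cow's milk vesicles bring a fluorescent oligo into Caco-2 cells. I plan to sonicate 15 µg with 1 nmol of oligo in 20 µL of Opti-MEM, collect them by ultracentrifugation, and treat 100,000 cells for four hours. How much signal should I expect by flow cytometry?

I would be judging the whole preparation by the part I manage to retrieve, and whatever I leave behind can only lower the dose. My spin corresponds to the rinse or the dissection, and my loaded vesicles to the biofilm or the hormone store. I suspect I'd see very little and wrongly write off milk vesicles.

Small preps from cultured cells, around 15 µg, can lose almost all their oligo signal in a single spin after loading, probably because few vesicles are recovered. I don't know that milk vesicles do, so I'll compare latex-bead fluorescence from matched portions before and after pelleting.

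A root has to be rinsed and an organ dissected, but I can simply drop my troublesome step. Unless the beads confirm recovery, all 20 µL goes onto the cells, in a final 250 µL. I'll give neighbouring wells 4 µM oligo in the same buffer, and credit the vesicles only with fluorescence above that.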